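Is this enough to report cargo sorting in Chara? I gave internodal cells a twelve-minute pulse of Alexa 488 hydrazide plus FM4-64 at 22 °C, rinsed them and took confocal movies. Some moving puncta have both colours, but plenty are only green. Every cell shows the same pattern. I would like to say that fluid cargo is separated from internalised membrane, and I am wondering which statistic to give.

Repeat it with cold loading before making that claim. Dyes added together need not reach the plasma membrane together, because the wall can retain them according to size and charge. Vesicles budding in the meantime would carry mostly one colour, and this would happen reproducibly in every cell.

Chill the internodes for ten minutes, then give them 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. Endocytosis pauses while diffusion continues. Wash in ice-cold medium for ten minutes, confirm that there are no cytoplasmic puncta, and chase for about 40 minutes at room temperature. Give warm-pulsed cells an identical chase.

Your statistic is double-labelled puncta divided by all Alexa-positive puncta, per cell. Loading alone can shift this from roughly half to nearly all. If it does, report a probable staining or detection effect. Otherwise, extend the cold incubation until overlap levels off and check detection limits before proposing sorting. Evidence for the wall mechanism is limited, and some sorting remains possible.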